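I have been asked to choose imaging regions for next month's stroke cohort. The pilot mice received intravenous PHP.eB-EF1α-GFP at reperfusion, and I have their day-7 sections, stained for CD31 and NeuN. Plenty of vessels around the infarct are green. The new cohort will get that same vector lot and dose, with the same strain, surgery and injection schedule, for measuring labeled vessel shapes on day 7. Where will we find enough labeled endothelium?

I will count GFP and CD31 double-positive cells in the sections I already have, and choose regions directly from those counts. Core, peri-infarct and contralateral tissue each get their own tally. Density matters most here, because I need enough labeled vessels per field.

Is there any reason this pilot would fail to carry over? GFP pilots can mislead when they stand in for a vector with an active cargo, such as NeuroD1, or when healthy animals stand in for injured ones. Cargo and injury can both alter the endothelium through which PHP.eB enters, and so change which cells light up. Here, though, the GFP vector is itself the experimental vector. It was piloted in the same injury and read on the day we care about. Nothing is being substituted, so I have no reason to request another pilot.

I will check the usual things, confirming overlap in confocal stacks and looking at the spread between mice. Then I will send over the regions with consistently dense labeling, and the cohort can proceed.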